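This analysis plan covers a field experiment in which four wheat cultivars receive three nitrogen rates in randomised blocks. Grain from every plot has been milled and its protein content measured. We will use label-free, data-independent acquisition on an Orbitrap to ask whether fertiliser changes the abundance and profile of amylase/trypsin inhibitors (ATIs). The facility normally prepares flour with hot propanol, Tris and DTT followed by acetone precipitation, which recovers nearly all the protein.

We will replace the facility's preparation with ammonium bicarbonate extraction, which is expected to yield more ATI. Despite its bulk yield, the propanol procedure tends to under-recover 0.19, 0.53 and WASI while leaving CM2, CM16 and CM17 about the same. This distorts the profile before acquisition, whatever the instrument. Normalisation cannot be trusted to repair it, because nitrogen or cultivar may alter ATI composition.

For each plot, 50 mg of flour will receive two 30-minute extractions at room temperature, each in 0.5 mL of 50 mM bicarbonate at pH 7.8. Combined supernatants will be vacuum-dried, taken up in 1:1 Tris (pH 8.5) and 1-propanol, reduced, alkylated, dried and trypsinised overnight.

Only manually verified, specific peptides will represent individual ATIs. Subtraction from shared 0.19/0.53 signals is excluded because we lack absolute calibration. Log abundances, per flour mass and per flour protein, will be modelled against nitrogen, cultivar, their interaction and block.

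Because evidence across laboratories is inconsistent, we will first prepare representative flours both ways in replicate and compare every ATI.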